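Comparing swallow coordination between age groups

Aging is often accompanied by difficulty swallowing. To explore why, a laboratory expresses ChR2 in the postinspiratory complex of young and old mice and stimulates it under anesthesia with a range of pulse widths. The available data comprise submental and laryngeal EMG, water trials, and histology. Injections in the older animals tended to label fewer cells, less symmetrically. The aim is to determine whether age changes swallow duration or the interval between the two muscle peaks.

Averaging all two-channel responses could create an age effect out of an injection difference. Where expression is sparse and asymmetric, light may evoke a swallow lookalike with reversed peaks and a duration set by the pulse. Including it pulls the mean interval downward and makes swallowing appear poorly coordinated.

Events must therefore be classified before groups are compared. Define the interval as laryngeal minus submental peak time, and obtain the slope of burst duration on pulse width for each animal's response patterns. Swallows show a positive interval and almost no slope, and they outlast brief pulses. Atypical mixed responses show two distinct bursts within the pulse, a negative interval, and a positive slope. Tally predominantly laryngeal responses and failures in their own categories, flagging ambiguous cases.

Compare ages using swallows only, and describe atypical animals separately alongside blinded counts from each side. Because the connection with expression remains tentative, examine the water swallows too. Normal order with water but reversed order with light points toward the stimulation, whereas a change in both suggests a real swallowing difference.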